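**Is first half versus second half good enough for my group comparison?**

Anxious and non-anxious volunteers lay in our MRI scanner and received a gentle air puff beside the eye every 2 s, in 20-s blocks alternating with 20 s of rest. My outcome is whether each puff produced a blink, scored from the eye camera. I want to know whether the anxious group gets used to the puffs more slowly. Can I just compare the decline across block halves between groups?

Yes. That comparison becomes risky when the outcome is BOLD, because slow undershoots from successive stimuli pile up, depress the late signal, and can mimic a group difference in habituation. You are counting blinks, each finished well before the next puff, so no hemodynamic undershoot enters your measure and no post-block correction is needed.

Fit the usual mixed logistic model, blink ~ group * half + (1 + half | participant). The interaction tests whether the decline differs between groups. Report its confidence interval, and plot both groups' blink probabilities to check for a ceiling.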